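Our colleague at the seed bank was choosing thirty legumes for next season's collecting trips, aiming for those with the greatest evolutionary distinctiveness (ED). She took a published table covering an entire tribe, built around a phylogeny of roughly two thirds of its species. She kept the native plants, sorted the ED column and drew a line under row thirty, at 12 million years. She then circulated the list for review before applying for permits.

The sort assumes that all rows were scored alike, but a third must have been imputed. Mark those and find out which rule was used. Tree-derived values can hold up despite gaps, whereas genus or family means tend to overshoot by more than a third, and sharing relatives' ED can undershoot by up to half. Plants well below her line therefore need attention too. Hybrid rules may average out yet still miss in a particular clade.

She should recalculate for the whole tribe. Fix the topology of the best dated phylogeny, constrain absent species to their genera, and sample complete trees using PASTIS with MrBayes. Run picantе's evol.distinct with type = "fair.proportion" on each. Rank the medians, then select natives, recording how often each makes the thirty. Because published experience is inconsistent, she should check the bias herself using median log(old/new) for each scoring method.

If the permits cannot wait, she can rank tree-derived scores and judge the others on independent evidence. A split from the closest living relative more than 12 million years ago supports inclusion. Species with no evidence either way remain unresolved.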